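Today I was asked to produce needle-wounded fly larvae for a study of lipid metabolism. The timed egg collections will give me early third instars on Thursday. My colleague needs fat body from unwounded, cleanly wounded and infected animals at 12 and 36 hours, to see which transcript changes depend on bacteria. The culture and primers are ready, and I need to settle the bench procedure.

My instinct is to reach for PBS, but these animals are pressurized. Pricking them in buffer would regularly spill gut and fat body, however practiced my hands. I will work under mineral oil to keep the organs in.

I need 50 µL pools on a pad of about eight parafilm sheets. My infection group gets rinsed and dipped in concentrated bacteria first, while both controls go straight into clean oil. I will aim a tungsten tip of about 1 µm at the flank of abdominal segment 7 or 8. All three groups then stay in oil on ice for ten minutes before going onto food.

Since oil is backed only by bench experience, I will rehearse first, counting and discarding extruded larvae after chilling and checking survival overnight. If tissue often escapes, I will check oil coverage before depth.

Both harvests need both controls, because wounding alone can move lipid transcripts. I will accept wounded larvae only with melanized clots, and confirm infection by comparing host-normalized 16S rRNA with uninfected background.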